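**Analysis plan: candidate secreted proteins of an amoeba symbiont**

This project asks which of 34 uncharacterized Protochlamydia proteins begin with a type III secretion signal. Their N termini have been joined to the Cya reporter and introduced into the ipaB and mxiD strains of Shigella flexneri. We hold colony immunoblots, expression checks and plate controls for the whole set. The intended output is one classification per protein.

A halo restricted to ipaB will qualify as positive. All remaining constructs will proceed to liquid culture before classification, however blank their blots, because plates can miss a substantial share of real signals despite good expression.

Exponential cultures of both strains will be fractionated, and pellets and roughly 25-fold concentrated supernatants will be immunoblotted for Cya. Each construct must show cAMP receptor protein confined to the pellets and IpaD in the ipaB supernatant.

We will express release as (S/c)/(S/c + P), using unsaturated supernatant (S) and pellet (P) intensities and the supernatant-to-pellet ratio of culture volumes loaded (c). Lacking a validated threshold, we will compare against known secreted and non-secreted fusions processed in parallel.

Clear release from ipaB only will be scored "signal". No release of an expressed fusion, or a mere trace from a very abundant one, will be scored "no signal". Expression failures, control failures and release from mxiD will remain unresolved. Each classification will name its assay, and none will be taken as proof of host delivery.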